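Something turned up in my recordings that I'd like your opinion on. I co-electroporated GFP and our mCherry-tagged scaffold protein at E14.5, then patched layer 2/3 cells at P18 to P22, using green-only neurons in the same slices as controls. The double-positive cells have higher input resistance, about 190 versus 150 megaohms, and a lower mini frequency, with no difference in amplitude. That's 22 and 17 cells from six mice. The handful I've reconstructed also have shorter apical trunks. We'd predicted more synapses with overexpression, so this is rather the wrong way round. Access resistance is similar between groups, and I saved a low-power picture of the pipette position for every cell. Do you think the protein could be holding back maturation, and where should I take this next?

It could be, but my first bet is that you're comparing neurons of different birthdates and depths. Your scaffold plasmid is presumably much larger than the GFP one. Smaller DNA probably travels farther into the tissue during the pulses, so GFP alone reaches earlier-born cells already leaving the ventricle, making the green-only group older and deeper. More superficial layer 2/3 neurons tend to have higher input resistance and shorter apical trunks anyway, and a smaller dendritic tree could explain fewer minis.

Your pipette pictures are the quickest test. Measure each soma's distance from the pia, plot each property against it, and fit group, depth and age, with mouse as a random effect. If both groups fall on one line, position could explain the result. If they differ at matched depths, the protein becomes more plausible. If their depths barely overlap, these data can't separate the two.

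Next, I'd electroporate littermates with GFP plus either the scaffold or a size-matched mCherry control in the same backbone, checking on an uncut gel that the preps are similarly supercoiled. Then patch double positives in both, blind and at matched depths. Fill the cells for spine counts and measure paired-pulse ratio to help distinguish synapse number from release probability.

If the effect holds, record at around P35 to see whether they catch up, as delayed maturation would predict. Also try a lower dose and an untagged version, since excess or tagged scaffold can sequester its partners and act as a dominant negative.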